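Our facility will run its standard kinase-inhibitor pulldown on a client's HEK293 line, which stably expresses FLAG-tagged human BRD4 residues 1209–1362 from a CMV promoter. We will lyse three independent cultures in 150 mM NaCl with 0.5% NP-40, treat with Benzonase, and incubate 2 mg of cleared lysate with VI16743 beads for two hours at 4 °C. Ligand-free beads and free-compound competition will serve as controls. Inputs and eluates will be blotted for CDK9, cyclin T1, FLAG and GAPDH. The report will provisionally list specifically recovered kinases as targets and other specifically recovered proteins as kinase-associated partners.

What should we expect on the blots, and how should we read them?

CDK9 should be recovered on VI16743 beads, with cyclin T1 accompanying it as its partner in P-TEFb. FLAG will probably appear too, because BRD4 residues 1209–1362 contain the C-terminal region that binds P-TEFb. Look for CDK9 near 42 kDa, possibly with its 55 kDa isoform, cyclin T1 around 80 to 90 kDa and the fragment around 20 kDa. All three should be scarce on ligand-free beads and reduced by free compound, while GAPDH should stay essentially confined to the inputs.

Competition alone cannot distinguish direct binding from indirect recovery, since displacing a kinase also removes its partners. That could matter for BRD4, whose bromodomains bind some kinase inhibitors and could make a direct target look like a passenger. However, this construct lacks both bromodomains, and the FLAG blot does not report endogenous full-length BRD4. Direct binding by the fragment is not formally excluded, but recovery through P-TEFb is much the likelier explanation.

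Bridging by chromatin or RNA is also unlikely after Benzonase treatment. Digesting 7SK RNA, like overexpressing this fragment, may redistribute P-TEFb among its complexes, so band intensities should not be read as native occupancy. Neither should prevent CDK9 capture. The salt and detergent are mild enough that the interaction has a reasonable chance of surviving, and the ligand-free beads will expose ordinary stickiness. Only a small fraction of the FLAG input may be recovered if the fragment greatly outnumbers P-TEFb, so a faint band would be unsurprising and an absent one would not disprove association in cells.

Run the standard pulldown as described. If recovery is reproducible across the three cultures, exceeds the ligand-free control and falls with competition, list CDK9 provisionally as a target, and cyclin T1 and FLAG-BRD4(1209–1362) as kinase-associated partners.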